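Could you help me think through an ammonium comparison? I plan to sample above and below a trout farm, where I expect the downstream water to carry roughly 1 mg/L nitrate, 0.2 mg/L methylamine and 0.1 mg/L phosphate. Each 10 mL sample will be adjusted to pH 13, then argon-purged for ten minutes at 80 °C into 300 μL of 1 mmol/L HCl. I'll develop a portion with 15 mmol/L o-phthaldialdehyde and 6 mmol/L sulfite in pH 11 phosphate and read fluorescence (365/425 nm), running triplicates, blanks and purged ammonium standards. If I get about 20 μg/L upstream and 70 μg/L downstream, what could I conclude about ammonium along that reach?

Nitrate and phosphate stay behind during an alkaline purge, but methylamine is volatile and will reach the trap with the ammonia. Could it account for the rise? At 0.2 mg/L it is about 6.4 μmol/L, while your 50 μg/L difference is about 2.8 μmol/L as NH4+. It would therefore need roughly 40% of ammonium's fluorescence per mole. With sulfite and these wavelengths, the o-phthaldialdehyde reaction strongly favours ammonium, unlike the thiol version used for amines. Even a response of a few percent would add only a few μg/L.

Nor should methylamine exhaust anything. The trap holds 0.3 μmol of acid against roughly 0.1 μmol of total base, the reagent is in large excess, and your purged standards account for transfer efficiency.

With clean blanks and tight triplicates, you could conclude that total ammonium, including free ammonia, rises about 3.5-fold, or 50 μg/L, along that reach at the time of sampling, consistent with input from the farm.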